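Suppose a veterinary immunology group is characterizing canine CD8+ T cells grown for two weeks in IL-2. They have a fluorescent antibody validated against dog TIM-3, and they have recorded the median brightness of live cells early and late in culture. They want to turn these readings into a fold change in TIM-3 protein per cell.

Let P be protein per cell and f the fraction exposed. Intact-cell signal S is proportional to fP, so S(late)/S(early) = [f(late)/f(early)] × [P(late)/P(early)]. If P doubles while f drops to a quarter of its starting value, S halves. Finding the change in P therefore requires total signal T. Surface-stain paired aliquots, fix and permeabilize both, and restain one to obtain T. Subtract matched backgrounds and report T(late)/T(early) beside the surface ratio. Limited human evidence suggests that f falls, but dogs may differ, so check T by whole-cell immunoblot.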